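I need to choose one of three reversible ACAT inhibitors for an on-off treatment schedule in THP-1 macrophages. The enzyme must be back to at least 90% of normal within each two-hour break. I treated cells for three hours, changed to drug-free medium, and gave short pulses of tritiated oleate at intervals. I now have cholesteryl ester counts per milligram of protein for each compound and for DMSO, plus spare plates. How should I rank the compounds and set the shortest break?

Use the spare plates to measure enzyme recovery before ranking anything. Cholesterol builds up beside blocked ACAT and fuels a surge after washout. Your counts can therefore cross 90% while much of the enzyme remains inhibited, making the break you choose too short.

Repeat the washout in triplicate with matched DMSO wells, harvesting before washing and through two hours. Lyse in 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. To give every sample the same excess substrate, mix 10 µL lysate with 100 µL micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). After five minutes on ice, add about 10 nmol labeled oleoyl-CoA with albumin and shake for ten minutes at 37°C. Extract, separate by TLC, and express blank-corrected ester counts per milligram relative to time-matched DMSO.

Dilution could hide inhibition, so require dose-dependent inhibition in unwashed samples for each compound. Then choose the effective inhibitor that reaches and holds 90% soonest, and use that time as your minimum break.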